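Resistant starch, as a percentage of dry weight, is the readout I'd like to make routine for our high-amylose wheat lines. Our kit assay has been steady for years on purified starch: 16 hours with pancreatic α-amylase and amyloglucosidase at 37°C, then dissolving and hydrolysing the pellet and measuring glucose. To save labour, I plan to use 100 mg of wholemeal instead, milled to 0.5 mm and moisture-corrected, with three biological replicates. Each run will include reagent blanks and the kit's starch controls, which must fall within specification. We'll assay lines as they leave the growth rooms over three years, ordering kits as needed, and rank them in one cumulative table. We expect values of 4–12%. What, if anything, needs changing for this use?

Moving to wholemeal brings protein, lipid, fibre and grain enzymes into your tubes. Free sugars should leave with the supernatant and washes, and the bran's cellulose is not a substrate for amyloglucosidase. Your expected 4–12 mg of resistant starch is ample to measure, while fixed milling and moisture correction deal with the main differences in preparation.

The protein matters more, because it surrounds starch granules and includes amylase inhibitors. How much starch survives 16 hours can therefore depend on how much protein is digested. Pancreatic α-amylase in these kits is generally a crude preparation that also carries proteases, and standardising its amylase activity does not fix their level. With purified starch, that hardly matters. With wholemeal, a lot richer in protease could expose more starch and return a lower resistant starch value.

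Your checks would not reliably catch this. Reagent blanks contain no substrate, and starch controls lack the wheat protein matrix, so both could pass while your flour values shift. Your years of steady results have the same blind spot, and biological replicates assayed with one kit would all move together.

Within one lot, this need not spoil a comparison. But you will assay different lines with different lots over three years, so any lot effect would enter your table as a difference between lines. Its size is unmeasured, though even one percentage point could reorder neighbours in a range only eight points wide. Buying a single lot would leave you relying on those side activities staying stable for three years.

I would switch to wholemeal with two additions. First, prepare large, homogeneous batches of a low and a high resistant starch wholemeal from your own lines, freeze them in sealed aliquots, and include both in every run. Second, overlap each outgoing and incoming kit lot on those references and a few current lines, and merge the new results into your table only once the lots agree or a consistent shift has been corrected.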